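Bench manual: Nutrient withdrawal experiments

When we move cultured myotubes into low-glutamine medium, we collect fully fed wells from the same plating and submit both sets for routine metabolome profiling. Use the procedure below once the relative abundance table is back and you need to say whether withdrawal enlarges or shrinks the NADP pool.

1. Compare the apparent shift with NADP precursors and pentose phosphate intermediates. Routine profiling can reverse its direction despite replicated controls, and these neighbors may warn you.

2. Repeat the culture even if they agree, since cofactors lost in handling are unrecoverable.

3. Quench in chilled 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid to halt enzymes. Ice for three minutes, then add 15% ammonium bicarbonate (9 µL per 100 µL) to spare NADPH.

4. Run calibrated, targeted LC-MS for both forms that day, including extraction spikes to expose unequal losses. If recoveries match, take the direction from total moles per protein.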